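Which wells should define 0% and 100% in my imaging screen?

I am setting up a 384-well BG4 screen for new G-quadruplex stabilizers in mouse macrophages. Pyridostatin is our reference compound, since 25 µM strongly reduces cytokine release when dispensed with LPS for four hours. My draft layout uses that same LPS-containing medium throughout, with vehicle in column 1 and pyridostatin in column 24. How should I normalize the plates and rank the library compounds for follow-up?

Take LPS out of the primary screen, including both control columns. In macrophages, LPS delivered alongside or ahead of pyridostatin can remove nearly all of the gain in nuclear BG4. Co-treatment still suppresses cytokines, so your release data offer no assurance that the stain will respond. With your draft layout, the two anchors could coincide, and every score would be divided by little more than noise.

I would build the screen in this order.

1. Confirm that the reference dose is tolerated with LPS, as your follow-up assays will contain it. Pyridostatin can turn toxic above roughly 25 µM in that setting.
2. Expose unstimulated cells to vehicle or pyridostatin, keeping the line, dose and four hours used for cytokine release.
3. Quantify BG4 in each nucleus. On three independently prepared plates, divide the pyridostatin mean by the vehicle mean. Proceed if the ratio stays above one and the control wells separate cleanly.
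4. Put LPS-only and combined wells on those pilot plates too. Support for this interaction is limited to one line, ligand and stimulus, so see how your cells behave.
5. Screen without LPS, and rank by score = 100 × (compound − vehicle) / (pyridostatin − vehicle), using means from the same plate.
6. Retest hits with vehicle, compound, LPS and both, and measure cytokines and viability. Do not discard a hit just because the combined wells look flat.

If you must have an elevated reference in activated cells, give pyridostatin four hours before LPS, with a matching vehicle pretreatment. An increase established first can survive stimulation. Repeat the cytokine measurements on that schedule, and check γH2A.X because the longer exposure could damage DNA.

Moving to flow cytometry is unlikely to rescue the original layout, as the signal can disappear there too. Finally, a high score supports stabilization in resting cells, but linking it to cytokine suppression takes separate work.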